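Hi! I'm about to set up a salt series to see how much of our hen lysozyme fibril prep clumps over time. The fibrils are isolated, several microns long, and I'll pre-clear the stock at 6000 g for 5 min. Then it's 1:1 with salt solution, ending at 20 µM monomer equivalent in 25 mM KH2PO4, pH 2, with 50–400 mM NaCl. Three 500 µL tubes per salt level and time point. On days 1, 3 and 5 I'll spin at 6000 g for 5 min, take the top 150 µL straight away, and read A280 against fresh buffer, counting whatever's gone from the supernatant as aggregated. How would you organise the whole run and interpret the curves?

I'd run 0, 50, 100, 200 and 400 mM NaCl, giving 45 tubes across the three days, plus a set read straight after mixing. Combine 250 µL of 40 µM stock, measured after pre-clearing, with 250 µL of double-strength salt in matching buffer. Keep the tubes sealed and still at one temperature, and sample each once. Plot the aggregated fraction, 1 − A280/A280 of the initial salt-free sample, against time. Starting absorbance should be roughly 0.75 in a 1 cm path.

Expect faster, greater loss at higher salt, because screening weakens repulsion between the positively charged fibrils. A steeper curve means faster clumping, and a plateau below 100% means some material remains single or in clusters too small to pellet.

Could the spin itself create the loss? Individual fibrils are so thin that they should travel roughly a millimetre at most in that time, too little to concentrate them appreciably. Your stock has also already survived the identical spin, and every tube gets it. You can read salt-dependent loss as clumping during incubation.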